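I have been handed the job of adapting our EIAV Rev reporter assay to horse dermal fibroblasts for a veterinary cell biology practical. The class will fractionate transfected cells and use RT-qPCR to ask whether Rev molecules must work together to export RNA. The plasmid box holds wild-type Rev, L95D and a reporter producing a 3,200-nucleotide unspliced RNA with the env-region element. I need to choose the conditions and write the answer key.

Most people would transfect the two Rev plasmids, watch export collapse with L95D and write that multimerization is essential. I cannot put that in the key. L95D also disrupts nuclear localization, despite lying far from the known localization signal, and it fails even on RNAs that need little multimerization.

Since I am asking whether multimerization is dispensable, I will clone L95D with a C-terminal SV40 nuclear localization signal. That partly repairs localization while leaving self-association severely impaired. If I can afford another construct, I will add E109K, which localizes normally but has a milder defect.

I should not assume either behaves as expected in these fibroblasts. My pilot needs Rev staining, co-immunoprecipitation of differently tagged copies, and short and long control transcripts. If both transcripts fail, I will suspect a general defect.

I will then measure total, nuclear and cytoplasmic RNA across Rev doses, including wild-type and no-Rev wells. My key will accept dependence only if the reporter suffers clearly more than the short control. It will also specify this reporter, because longer RNAs tend to be more dependent.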